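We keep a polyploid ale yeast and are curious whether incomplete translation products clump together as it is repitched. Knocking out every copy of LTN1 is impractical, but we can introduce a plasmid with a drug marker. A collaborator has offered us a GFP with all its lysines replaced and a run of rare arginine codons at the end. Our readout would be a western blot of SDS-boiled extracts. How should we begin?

Begin with a carrier that remains plentiful without lysines. Lysine-free GFP does not, so it can acquire aggregation-promoting CAT tails yet leave your blot without visible aggregates. Build HA-tagged Protein A ZZ instead, swapping all lysines for arginines, and let ribosomes stall at a hammerhead ribozyme cut placed after it, with no stop codon between. Stop-codon controls with and without lysines should give similar bands. Performance in ale yeast is uncertain, so confirm a slow aggregate smear, distinct from the tailed chains near the monomer, before comparing pitches.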